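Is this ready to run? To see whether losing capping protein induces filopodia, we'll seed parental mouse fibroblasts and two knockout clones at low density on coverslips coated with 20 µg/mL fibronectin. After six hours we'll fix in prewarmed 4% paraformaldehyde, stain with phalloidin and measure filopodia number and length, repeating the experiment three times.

People usually fear losing filopodia during fixation, but warm paraformaldehyde is the appropriate choice. I'm more interested in a condition that you never vary, although it acts on the structure you're scoring. Such a constant can hold a response down, leaving a real effect indistinguishable from none.

Your coating is that constant. On fibronectin, these knockouts develop heavy stress fibers and roughly double the focal adhesions, without extra filopodia. Membrane tension from strong spreading probably blocks them. You'd be likely to answer "no", even though such cells form numerous filopodia on less adhesive surfaces.

Before running it, add bare glass and poly-L-lysine as your principal conditions. For the latter, start with 0.01% for 30 minutes and rinse in water. Put all three lines on each surface in equal serum, check that six hours allows attachment and stable parental spreading, and handle the coverslips gently. Decide about filopodia only after comparing the knockout minus parental difference across all three substrates.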